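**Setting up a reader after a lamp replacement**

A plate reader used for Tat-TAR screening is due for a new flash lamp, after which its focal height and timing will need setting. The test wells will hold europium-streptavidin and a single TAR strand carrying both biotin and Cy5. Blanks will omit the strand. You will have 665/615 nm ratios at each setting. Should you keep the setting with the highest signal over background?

Yes. Choosing by brightness causes trouble when you are selecting tags or RNA length to report binding between separate molecules. In Tat peptide-TAR TR-FRET, streptavidin detection and full-length RNA give strong signal even without the binding bulge, so the brightest design misrepresents the interaction.

In these wells, biotin and Cy5 are on the same strand. Streptavidin brings europium to that strand directly, and there is no peptide-RNA interaction whose specificity could be misread. Bulge deletions and competing peptides would tell you nothing about the optics.

**Procedure.**

1. Fill replicate test and blank wells, using your usual plate type and volume.
2. Read the same plate while changing one setting at a time.
3. Divide the mean test ratio by the mean blank ratio at each setting.
4. Check that replicates agree and that neither channel saturates the detector.

**Resolution.** The specificity of any binding assay run later is a matter for that assay's own controls. For this job, save the setting with the highest reproducible signal over background and return the reader to service.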